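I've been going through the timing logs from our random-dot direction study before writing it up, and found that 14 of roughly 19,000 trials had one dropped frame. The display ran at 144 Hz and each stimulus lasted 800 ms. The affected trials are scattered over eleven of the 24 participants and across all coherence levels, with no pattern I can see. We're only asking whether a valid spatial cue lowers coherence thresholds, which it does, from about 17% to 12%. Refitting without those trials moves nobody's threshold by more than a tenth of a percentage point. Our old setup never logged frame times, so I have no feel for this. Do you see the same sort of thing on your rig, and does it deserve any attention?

It deserves one sentence in the methods and no more. I don't have a rig of my own, but 14 in 19,000 trials is about 0.07%, which is very good timing. Ordinary computers occasionally miss a refresh because of background activity, and your old setup probably did too.

Each drop held one image for an extra 7 ms, less than 1% of the stimulus, without favouring any direction. Your refit settles the matter, since the largest shift is a fiftieth of your five-point cueing effect.

I'd keep all the trials, unless you preregistered a timing exclusion, and write: "A single frame was dropped on 14 of approximately 19,000 trials (0.07%); excluding these trials changed no participant's threshold by more than 0.1 percentage points." You can go ahead with the write-up.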